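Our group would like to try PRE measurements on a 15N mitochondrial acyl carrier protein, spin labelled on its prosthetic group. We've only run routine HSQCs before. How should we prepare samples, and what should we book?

I'd attach MTSL to the phosphopantetheine thiol and compare HSQCs before and after reducing the label with ascorbate.

1. Check by intact mass that you have holo protein, since E. coli can also give apo and acylated forms. Convert apo using a transferase such as Sfp, CoA and magnesium. Mutate any exposed cysteines, which would also label.
2. Reduce with 5 mM DTT, desalt thoroughly and immediately add tenfold MTSL. Leave overnight at 4 °C in the dark, near pH 7.5.
3. Remove free label by gel filtration and confirm a complete 184 Da gain.
4. Prepare 550 µL at about 100 µM to limit intermolecular PREs. Keep all buffers free of DTT and TCEP, which remove the tag.
5. Record an HSQC with a 3 second recycle delay. Add five equivalents of fresh, pH-matched ascorbate, wait about two hours at 25 °C until peaks stop recovering, and repeat identically.

Book one day at 600 MHz or above, ideally with a cryoprobe, allowing about four hours per spectrum. Include a short untagged holo HSQC to reveal shifts or splitting caused by the tag.

Para/dia height ratios should drop within roughly 20 Å of the label. If ascorbate upsets the protein, try a separate sample carrying the diamagnetic analogue ATSL. Its slightly different head group can restrict the arm and split peaks, inflating your ratios, so use it only if it gives single peaks close to holo. For quantitative modelling, book two more days for amide proton R2 measurements.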